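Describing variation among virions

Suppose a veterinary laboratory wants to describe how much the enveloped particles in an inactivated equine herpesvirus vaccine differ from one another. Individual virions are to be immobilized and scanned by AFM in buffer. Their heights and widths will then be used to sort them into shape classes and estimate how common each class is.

Those classes can depend on the support. Certain enveloped viruses appear shorter and bind less abundantly on EDC/NHS-activated carboxyl/methyl monolayers on gold than on poly-L-lysine/glutaraldehyde mica. Converting to volume is an unreliable rescue: some exosomes still come out at about half the diameter on gold.

Expose freshly cleaved mica successively to 0.01% poly-L-lysine, 0.2% glutaraldehyde and 50–100 µL of sample, for 30 minutes apiece, rinsing with PBS. Scan without drying, and record each virion's height and tip-corrected width at half height. Define the classes on this mica, reporting them as shapes of attached virions.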